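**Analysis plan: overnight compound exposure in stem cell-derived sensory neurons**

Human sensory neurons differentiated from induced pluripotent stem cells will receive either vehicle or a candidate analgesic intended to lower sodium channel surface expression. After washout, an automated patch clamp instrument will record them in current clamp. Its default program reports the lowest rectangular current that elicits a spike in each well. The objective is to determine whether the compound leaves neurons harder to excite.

Because sudden stimuli can elicit one spike despite reduced sodium current, every cell will also receive 1 s ramps of increasing amplitude, which allow time for inactivation. Primary endpoints will be ramp rheobase and the proportion responding, the latter compared by Fisher's exact test. Cells spiking only to steps will remain included, censored at the maximum current. Steps will extend to four times rheobase for spike counts. As this approach is unvalidated on our platform, vehicle pilots will establish increments and a maximum below which most controls fire.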